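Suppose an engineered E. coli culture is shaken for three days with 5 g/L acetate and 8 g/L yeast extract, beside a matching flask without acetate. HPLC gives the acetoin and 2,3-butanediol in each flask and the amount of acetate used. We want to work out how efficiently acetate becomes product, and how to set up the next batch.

Let B be the summed products made from extract and N the gain from adding acetate. The full culture contains B + N and the control contains B. Therefore, net yield = (culture − control) / acetate consumed.

With this much extract, N can approach zero despite good growth. Subtraction only measures N, so raising it requires a different medium. Replace the extract with vitamins and a single 0.9 g/L dose of aspartate in buffered mineral medium. Prefer a host lacking ldhA and adhE, even aerobically. Because aspartate also contributes to B, retain the control.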